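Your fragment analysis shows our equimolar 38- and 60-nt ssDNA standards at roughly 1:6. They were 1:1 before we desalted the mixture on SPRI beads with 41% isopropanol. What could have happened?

Most likely the beads kept your 60-mer and left most of the 38-mer in the supernatant. SPRI binding depends steeply on length, and at 41% isopropanol with around 7.5% PEG the cutoff falls between those lengths, enough to explain your whole ratio. A 38-mer needs at least 51% or so to bind well.

Two other things could contribute:

- The washes may have stripped the shorter oligo, particularly if the ethanol was old or 70%. Use fresh 85% ethanol and keep washes brief, with the beads on the magnet.
- The readout may exaggerate the difference. Dye signal roughly follows mass, so an equimolar pair gives peak areas near 1:1.6, and ssDNA staining also varies with sequence. That is unlikely to explain 1:6 alone, and doesn't apply if your original 1:1 came from the same assay.

The quickest check is to run the untreated mixture beside the cleaned one, diluted in the same low-salt buffer because salt affects injection. If only the cleaned sample is strongly skewed, the cleanup is responsible. If both are, run each standard alone and recheck its concentration using its own extinction coefficient.

For the next attempt, raise the isopropanol to about 55% of the final volume, with enough bead suspension to hold PEG at 7.5%. For a 20 µL sample, try 94 µL beads (20% PEG stock) and 136 µL isopropanol, bind for ten minutes, and let the magnet clear it fully. Wash twice, dry briefly and elute in water or 10 mM Tris. Test an aliquot first, since bead formulations differ. If you still have the first supernatant, adding enough fresh beads and isopropanol to reach those percentages should recover much of the missing 38-mer.

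If the ratio needs to be exact, desalt the oligos separately, quantify them and then mix. An oligo cleanup column or G-25 spin column is a good fallback, with much less size bias at these lengths.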